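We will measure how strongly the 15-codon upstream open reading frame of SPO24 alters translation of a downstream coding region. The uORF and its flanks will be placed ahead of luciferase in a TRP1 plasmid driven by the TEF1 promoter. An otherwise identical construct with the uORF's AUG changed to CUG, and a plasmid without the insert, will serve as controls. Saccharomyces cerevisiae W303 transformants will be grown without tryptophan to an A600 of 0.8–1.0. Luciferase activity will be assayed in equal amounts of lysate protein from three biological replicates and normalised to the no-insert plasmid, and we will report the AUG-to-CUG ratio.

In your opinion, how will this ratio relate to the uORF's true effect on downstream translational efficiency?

CUG can initiate in yeast, but usually at only a few percent of AUG efficiency, so it is a reasonable control. The larger problem is that luciferase per unit protein reflects both translation and mRNA abundance. A shared promoter does not ensure equal abundance, because termination at a uORF can trigger nonsense-mediated decay, selectively depleting the AUG transcript. For example, halving both mRNA and translation would look like fourfold repression. The no-insert normalisation simply cancels from the ratio.

The ratio therefore measures the net effect on protein output and will overstate translational repression to the extent that the uORF destabilises the message. To obtain translational efficiency, divide each activity by luciferase mRNA measured in the same culture.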